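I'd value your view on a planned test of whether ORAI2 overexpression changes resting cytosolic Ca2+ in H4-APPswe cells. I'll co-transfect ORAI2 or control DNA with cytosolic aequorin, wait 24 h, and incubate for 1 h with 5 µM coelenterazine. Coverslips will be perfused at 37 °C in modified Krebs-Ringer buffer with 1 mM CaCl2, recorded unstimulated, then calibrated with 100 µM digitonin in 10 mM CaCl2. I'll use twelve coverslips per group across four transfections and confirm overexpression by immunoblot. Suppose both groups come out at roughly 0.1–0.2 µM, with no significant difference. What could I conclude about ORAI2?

I first want to know how much light aequorin gives at rest. With native coelenterazine, ordinary aequorin works best from roughly 0.3–0.5 µM up to about 10 µM. Its output depends steeply on Ca2+ in that range, but flattens towards a calcium-independent glow at low concentrations. Near 0.1 µM, I would roughly expect only a few millionths of the pool to fire each second. With a few million total counts, that is a handful of counts per second, comparable to typical detector background.

Then I consider what else the reagents contribute. Residual coelenterazine can oxidise and emit faint light without aequorin, which is negligible during a stimulated peak but can matter at rest. Digitonin and high calcium discharge the remaining probe, supplying the total for calibration, but they cannot tell me which resting photons came from calcium. The conversion will turn background into a plausible concentration, and that value will also depend on how much aequorin each coverslip expresses. Co-transfecting ORAI2 could alter that amount.

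Would this be enough to hide a real effect? A sustained rise towards 0.5–1 µM should be visible. A shift from 100 to 150 nM, which would matter biologically, could easily be lost. Twelve coverslips cannot remove a shared measurement floor, and the immunoblot establishes only that ORAI2 is expressed.

I would therefore conclude only that ORAI2 overexpression caused no large, sustained elevation under these conditions. I could not conclude that resting Ca2+ is unchanged, because 0.1–0.2 µM in both groups is what this assay would probably return with or without a modest difference. I would measure it with calibrated ratiometric fura-2, identifying transfected cells with a red fluorescent marker, and verify that a small imposed rise is detectable. I would keep aequorin for stimulated release and store-operated entry.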